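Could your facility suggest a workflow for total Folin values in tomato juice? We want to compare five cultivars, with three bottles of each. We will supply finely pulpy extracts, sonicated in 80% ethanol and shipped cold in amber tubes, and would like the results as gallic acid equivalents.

Your samples have two phases, and an optical reading will require losing one. Keeping only the convenient part understates a total whenever some of the target lives elsewhere. People culturing adrenal tumours encounter this when they collect just the gel they seeded, leaving behind organoids that formed beside it.

Here the overlooked part would be the pulp, and a cultivar holding more reductants there could rank unfairly low. Sea buckthorn extracts lose signal when filtered or spun first, probably with their particles. Tomato may behave similarly, but needs checking.

We suggest reacting the resuspended extract uncleared, then filtering through 0.22 μm nylon just before reading at 760 nm. Standards and blanks will follow the same route and timing. We will also clarify one portion per cultivar beforehand, and use that quicker order only if its shortfall is negligible in all five.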